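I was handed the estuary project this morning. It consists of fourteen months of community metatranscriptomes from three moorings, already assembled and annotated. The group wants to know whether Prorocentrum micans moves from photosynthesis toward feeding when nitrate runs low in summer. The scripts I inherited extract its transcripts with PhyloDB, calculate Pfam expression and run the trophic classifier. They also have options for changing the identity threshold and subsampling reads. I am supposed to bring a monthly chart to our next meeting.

Those options tempt me, but every run would inherit the same reference. If PhyloDB lacks part of this species' repertoire, I will keep mistaking unrecovered genes for unexpressed ones. A summer switch could look stable and still vanish under another database.

So my priority is a parallel binning with EukProt. I'll check both for Prorocentrum coverage and shared transcriptomes, since overlap would weaken the test, and add missing local taxa. Both searches get the same provisional rule of best hits above 90% identity.

I'll classify only profiles clearing our model's minimum of more than 800 expressed Pfams, after selecting its features, filling blanks with zeros and applying its training scaler. My chart needs one row per database, showing monthly majorities, with grey for insufficient data.

Could both rows be wrong? Yes, so I'll also add up each bin's transcripts per million by KEGG pathway and set photosynthesis and carbon fixation beside digestion, fatty acid degradation and autophagy.

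If only one row switches, I'll write "unresolved". If both switch and the pathways fit, I have a prediction worth testing with feeding measurements.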